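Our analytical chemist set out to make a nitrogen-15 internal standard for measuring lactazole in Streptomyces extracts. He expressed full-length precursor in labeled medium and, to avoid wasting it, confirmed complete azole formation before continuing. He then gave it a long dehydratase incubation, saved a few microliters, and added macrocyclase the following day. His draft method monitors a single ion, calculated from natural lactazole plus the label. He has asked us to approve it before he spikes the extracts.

This batch should be held back, because most of its macrocycle is probably labeled Dha4-lactazole, 18 Da below the intended standard.

The azole check was useful, but it says nothing about where dehydration will stop. Left to finish with no macrocyclase present, the dehydratase takes all five available serines, including the one retained in the natural compound. His single ion could still detect a minor amount of native material, so the method might appear to work while the spike contained far less standard than he assumed.

He should begin with the saved sample. Starting from the labeled precursor mass, he should deduct 20.026 Da for each azole and divide the remaining loss by 18.011 Da. Five waters, about 90 Da, indicate exhaustive dehydration, while four, about 72 Da, match the native count. Any further loss would call for a look at threonines. Deducting the labeled leader amide and 18.011 Da from this intermediate gives the neutral product mass.

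In a full-scan run of the final mixture, he should then draw 0.1 m/z windows at the labeled native 2+ ion and at 9.005 above and below it. A leader amide trace will show cyclization, and a window of ±100 m/z around the 4+ precursor will expose unfinished peptide. MS/MS should place the additional dehydration. Anything called native must coelute with authentic lactazole and fragment like it, allowing for the label.

For the replacement batch, merely moving the macrocyclase into the dehydratase step would leave the product 18 Da heavy. Ring closure seems to overtake one required dehydration, although that explanation rests on endpoints rather than measured rates. He should instead combine unmodified precursor with all enzymes at 1–2 µM, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP overnight at 25 °C. An unlabeled pilot will let him check this cheaply.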